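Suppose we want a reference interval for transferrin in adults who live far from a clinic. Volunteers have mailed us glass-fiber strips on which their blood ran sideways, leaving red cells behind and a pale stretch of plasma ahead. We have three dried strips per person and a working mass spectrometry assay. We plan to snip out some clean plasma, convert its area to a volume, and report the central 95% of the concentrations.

Your interval will depend on where you put the scissors. The first 5 mm past the red cells can yield nearly twice as much protein per area as the rest, however clean it looks. Cut there and both limits rise. Cut at varying positions and the interval widens.

So discard that band, and extract one full-width piece running from 5 to 20 mm beyond the red-cell edge, entirely within the plasma. Recovery still slopes gently downward there, so hold the position fixed. Multiply area by a volume factor calibrated against matched liquid plasma.

Next, compare each person's replicates. If the proteins shift together, multiply each response by the mean total protein of those strips divided by that strip's total. Keep the raw values. Normalizing across volunteers would erase real differences that belong in your interval.

These distances rest on limited evidence, so first measure consecutive 5 mm sections on your own device. And because consistency does not prove accuracy, check transferrin against liquid plasma from several people before calculating percentiles.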